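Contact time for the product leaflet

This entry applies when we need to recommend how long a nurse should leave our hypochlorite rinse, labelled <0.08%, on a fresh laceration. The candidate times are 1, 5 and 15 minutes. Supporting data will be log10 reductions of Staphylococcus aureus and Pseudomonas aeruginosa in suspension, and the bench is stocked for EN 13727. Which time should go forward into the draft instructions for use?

Each point on a kill curve comes from chlorine acting on bacteria while also reacting with the organic load. Compared with equally diluted acute exudate, the clean load exaggerates this rinse's killing by roughly 3–5 log10, suggesting too short a time. The albumin-plus-erythrocyte load underestimates killing despite its exudate-like protein content.

1. Suspend the bacteria in sterile broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L sodium chloride, pH 7.2), because peptone brings killing much nearer to that in exudate.
2. Mix one volume with one of 3 g/L bovine serum albumin to complete the load. Hold for two minutes at room temperature.
3. Add eight volumes of rinse, giving 2 g/L peptone and 0.3 g/L albumin.
4. Neutralize at each candidate time to stop the killing, then count survivors.

Why does broth help? Peptides might consume chlorine more readily than folded albumin, or broth might just provide an intermediate amount of organic matter. The choice of time doesn't depend on which.

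The match isn't established for undiluted exudate, so describe the evidence as a suspension result. Take the draft contact time from the peptone curves.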